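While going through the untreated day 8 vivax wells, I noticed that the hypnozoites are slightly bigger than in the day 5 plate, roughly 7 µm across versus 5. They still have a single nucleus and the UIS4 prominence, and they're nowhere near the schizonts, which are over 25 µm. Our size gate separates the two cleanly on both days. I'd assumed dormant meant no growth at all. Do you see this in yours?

I don't have plates of my own, but what you're seeing is normal. Vivax hypnozoites enlarge slowly over time, as Mikolajczak and colleagues described in humanized mice in 2015, and modest growth is seen in cultured hepatocytes too. Going from about 5 to 7 µm between days 5 and 8 fits that well.

Dormant here means that they aren't replicating. They remain metabolically active and keep developing their organelles, so some growth is expected. A single nucleus, the UIS4 prominence and a wide gap from the schizonts are just what you want for calling them hypnozoites.

Since your gate separates the populations cleanly on both days, I'd keep it and carry on. When you compare sizes after treatment, use vehicle wells fixed on the same day, because a form that stalled at 5 µm could otherwise look as though it had shrunk. It's also worth exporting diameter alongside counts, since you're already measuring it.

If you later extend to two weeks or beyond, recheck the size distribution before reusing the cutoff. Hypnozoites may creep toward it, and newly reactivated forms can overlap with them. Nuclear division is the best tiebreaker then, with LISP2 staining as an earlier marker of development if you need one.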